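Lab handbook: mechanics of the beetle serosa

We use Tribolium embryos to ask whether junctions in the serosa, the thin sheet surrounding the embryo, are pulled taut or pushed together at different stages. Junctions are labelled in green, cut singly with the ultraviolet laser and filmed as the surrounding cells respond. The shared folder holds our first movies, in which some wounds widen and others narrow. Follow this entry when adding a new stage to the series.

1. Add a red histone label. In flat cells, nuclei can lie beneath junctions. In fly amnioserosa, hitting one is associated with outward movement that mimics tension, and a junction label cannot reveal the hit.
2. Measure the extent of damage in pilot cuts, because this sets your clearance.
3. Immediately before firing, take a stack down through the nuclei and choose a clear site. Check the neighbours too, since nuclei can extend beyond their own cell's outline.
4. Image the nuclei afterwards. Have someone score damage without seeing the movement, so that expectation cannot influence them.
5. Measure displacement over about five seconds by particle image velocimetry. Report speed and inward fraction per embryo, listing hits separately because pooling could hide compression.
6. Confirm that uncut serosa barely moves and a known tensed tissue recoils, to validate the readout.
7. Consider tension only if widening persists with nuclei spared. Our first movies cannot establish this.

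The association comes from one tissue, so test it in serosa by deliberately cutting over and away from nuclei.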